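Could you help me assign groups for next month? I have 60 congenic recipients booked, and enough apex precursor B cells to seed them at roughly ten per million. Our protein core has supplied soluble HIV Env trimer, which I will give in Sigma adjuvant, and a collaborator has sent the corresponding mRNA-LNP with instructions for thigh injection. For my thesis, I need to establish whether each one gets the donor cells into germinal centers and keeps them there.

Most people would start by putting the protein in the thigh too, because that looks fair. With your formulation and so few precursors, it could leave you with almost no donor response from a trimer that primes well intraperitoneally. Make intraperitoneal protein, read in the spleen, your main protein arm. Thigh protein belongs in a third group, as a route control.

Reserve a few recipients to verify splenic precursor frequency, and seed a few others at about 100 per million as intraperitoneal positive controls. Immunize 24 hours after transfer.

For each protein dose, dilute 10 μg in 100 μL of PBS, add 100 μL of Sigma adjuvant, and allow at least 25 minutes of mixing. Deliver all 200 μL into the lower right abdomen, holding a 26–27G needle at about 30°. The mRNA mice get 10 μg in a total of 100 μL across the thighs. Keep all intramuscular injections within your approved volumes.

Harvest on day 8 to catch early protein priming, day 13 to compare formats, and day 42 to assess persistence. Collect spleen after abdominal dosing and inguinal nodes after thigh dosing. Calculate the donor percentage among germinal center B cells, using antigen and epitope-knockout probes to establish specificity.

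If the protein looks blank, examine your positive controls and epitope-specific serum IgG before believing it. Healthy host germinal centers cannot tell you that the apex survived delivery. Check your precursor affinity too, because weak binders may respond poorly even intraperitoneally.

In your thesis, describe any difference as one between regimens, since tissue, route, effective dose, and membrane anchoring all vary. Support for the route effect is narrow and its mechanism is unknown, so your third group will show whether it holds for your trimer. It will not tell you what happens in primates.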